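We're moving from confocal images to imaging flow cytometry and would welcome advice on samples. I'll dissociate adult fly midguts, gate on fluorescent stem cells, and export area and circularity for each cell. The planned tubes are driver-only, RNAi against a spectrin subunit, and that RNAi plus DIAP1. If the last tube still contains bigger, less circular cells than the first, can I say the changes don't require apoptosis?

Each tube's distribution comes from everything its cells express, including the transgene added to keep them alive. In intact posterior midguts, DIAP1 alone enlarges stem cells, and larger cells have more convoluted outlines with or without it. The enlargement is known for one line with esgSu(H), in mated females at 29°C. Your line and dissociated preparation need their own baseline.

Prepare a fourth tube from flies carrying your driver and the same DIAP1 line without RNAi. Match ages, and induce, dissociate and acquire all samples together. If this tube has proportionally more large cells than driver-only, the line shifts your measurement.

Then set RNAi plus DIAP1 against this fourth tube. A further increase in area supports persistence. Matching increases leave the question open, since DIAP1 could have replaced the knockdown's enlargement with its own.

For circularity, you can compare cells of similar area across tubes. Keep the results for all stem cells too, because an area gate may exclude part of the phenotype. Book the instrument for four samples.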